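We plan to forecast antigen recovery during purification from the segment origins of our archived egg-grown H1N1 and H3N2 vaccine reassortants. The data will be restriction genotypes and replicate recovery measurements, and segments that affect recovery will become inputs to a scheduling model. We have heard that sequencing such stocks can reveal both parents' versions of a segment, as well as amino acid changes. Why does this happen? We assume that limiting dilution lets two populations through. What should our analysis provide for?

**Basis.** Stocks assigned one parent's segment by digestion occasionally show both versions on Sanger sequencing, and this occurs in PB1 of both our subtypes. The source is not established. Incomplete cloning could explain it, but so could contamination or testing different passages. Separately, nearly all these reassortants carry amino acid differences from their parents, probably through selection in eggs. A model built on digests alone could assign either effect to a segment and mispredict recovery for later strains.

**Genotypes.** We will sequence all eight segments of each stock at the passage used for recovery measurements, alongside the parental stocks actually used. We will tabulate amino acid differences and read the raw traces at sites that distinguish the parents.

**Mixed samples.** Both alleles at several sites along a segment will count as a mixed sample. We will repeat the sequencing from a fresh RNA extraction, with a no-template control, to identify handling artefacts. For persistent mixtures, we will first try plaque purification, then genotype several subclones and measure their recovery. Unresolved stocks will stay out of the segment estimates.

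**Clean samples.** Known parental mixtures will establish our detection limit. Where a readout is additive and on a linear scale, we will calculate f = (observed − A)/(B − A), with A the assigned parent's value and B the other parent's. We will dismiss mixture only when this required hidden fraction clearly exceeds the limit. We will not apply the calculation to growth measurements in which a rare population could take over.

**Replication.** Subclones share their founder's mutations, so each attribution will also require independently derived reassortants. We will compare their sequences, because separate crosses often share mutations too.

**Decision.** A segment will enter the scheduling model only if recovery follows it across verified clones and no shared mutation accounts for the pattern. Otherwise, we will schedule from each lot's own measured recovery.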